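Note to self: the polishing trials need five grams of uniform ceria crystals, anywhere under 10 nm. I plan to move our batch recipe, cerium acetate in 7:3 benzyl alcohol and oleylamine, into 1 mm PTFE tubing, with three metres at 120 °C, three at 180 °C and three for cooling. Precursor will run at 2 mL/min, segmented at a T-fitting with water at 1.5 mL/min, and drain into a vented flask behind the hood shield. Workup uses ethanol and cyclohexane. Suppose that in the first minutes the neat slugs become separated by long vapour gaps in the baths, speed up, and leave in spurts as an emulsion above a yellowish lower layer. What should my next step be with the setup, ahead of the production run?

Each three-metre section holds about 2.4 mL, giving a nominal forty seconds at 3.5 mL/min. Water has a vapour pressure of about 2 bar at 120 °C and 10 bar at 180 °C, so boiling explains the gaps and spurts without any leak or decomposition. What matters is whether it spoils the crystals.

Complete evaporation would make two to three litres of steam per minute, so even partial boiling dominates the flow. However, steam slips past the high-boiling organic phase, which wets PTFE. If that liquid occupies a tenth of the tube, it still spends about seven seconds in each bath, and a thin film heats in a second or two.

Cerium hydrolysis in hot, wet amine should be similarly fast. Ceria is so insoluble that it tends to nucleate abundantly and grow very little, especially with oleylamine capping it. Uneven residence times should therefore affect size only weakly, and shorter heating is unlikely to push crystals past 10 nm. Incomplete conversion or oxidation is the more plausible cost.

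The emulsion is what I would expect when steam condenses among oleylamine and benzyl alcohol, and ethanol should break it. The yellow layer is compatible with cerium(IV) oxide, although colour proves neither crystallinity nor yield. The two liquids have similar densities, so I should not assume which holds the product.

Suppressing boiling would require more than 10 bar on hot, softened PTFE and its fittings, with a regulator that particles could block. Replacing the water would remove a likely reactant. Neither is justified just to restore tidy slugs, while the open outlet and shielded, vented flask already accommodate the spurting.

I will leave the setup unchanged and put a ten-minute collection, including both layers, through the planned workup. My two checks will be electron microscopy for crystal size and spread, and the ligand-corrected mass to establish how long five grams will take. I am fairly confident that the crystals will qualify for production as the reactor stands, and less sure of the yield.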